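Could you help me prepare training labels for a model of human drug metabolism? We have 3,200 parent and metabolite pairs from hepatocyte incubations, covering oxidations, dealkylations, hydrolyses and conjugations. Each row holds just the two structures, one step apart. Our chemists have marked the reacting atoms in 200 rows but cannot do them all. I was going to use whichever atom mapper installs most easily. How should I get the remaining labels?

Choose the mapper deliberately, and start with maximum common substructure (MCS) alignment. Your rows omit co-reactants, so added atoms have no source. RXNMapper can fill the gap with an existing atom, for example by mapping a carbonyl oxygen onto a new hydroxyl. That is the likely reason to expect nearly twenty percentage points fewer exact labels from it. LocalMapper should do about as well as MCS.

This ranking rests on limited evidence, so try all three on your marked rows. Report exact, partial and neighbour-only matches separately, since accepting any overlap can put RXNMapper first. Inspect partial matches for existing atoms mapped into added groups.

Chemists label where a reaction starts, so follow alignment with these rules.

1. Standardise charges and tautomers, compare heavy-atom counts, and test whether one structure contains the other.
2. If a larger metabolite contains the parent, label atoms gaining a neighbour. For carnitine conjugates, label the carboxyl carbon. Detect glutathione beforehand, because bond orders can change, and label the atom receiving its sulfur.
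3. If the parent contains a smaller metabolite, label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. For ester hydrolysis, label the carbonyl carbon, or the phosphorus or sulfur of inorganic esters.
4. Treat everything else as complex. Label the halogen-bearing carbon in oxidative dehalogenation. Where skeletons match completely, label changes in hydrogen count or charge. Otherwise, loosen the MCS and label changed environments. Label both carbons in epoxide hydrolysis and the carbonyl carbon in lactone hydrolysis.
5. Add symmetry-equivalent atoms and record which rule fired.

Concentrate manual review on complex cases, and set aside chiral inversions and simultaneous transformations. Finally, check a random sample of n = 1.96²p(1−p)/e² rows, which is about 140 for expected accuracy p = 0.9 and margin e = 0.05.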